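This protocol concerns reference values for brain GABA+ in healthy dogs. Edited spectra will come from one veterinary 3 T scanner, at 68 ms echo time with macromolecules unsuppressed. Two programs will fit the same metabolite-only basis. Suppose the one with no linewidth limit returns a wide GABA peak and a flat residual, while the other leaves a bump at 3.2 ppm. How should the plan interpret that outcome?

We will not count the flat residual in the first program's favour, because its GABA peak may have swallowed the bump. In human spectra, fits that do this can follow grey matter fraction, an indirect check on accuracy, worse than fits that leave the bump alone. Whether canine estimates suffer similarly is uncertain, so we will inspect our own fits.

Both programs will be rerun with an added macromolecule Gaussian (3.0 ppm, full width at half maximum 14 Hz, scaled to two protons), and GABA+ will be that component plus GABA. We will then view the components, baseline and residual on the mean spectrum across 2.8 to 3.4 ppm. Width alone is acceptable provided the peak stays off 3.2 ppm. If it does not, about 20 spectra will be refitted under a linewidth cap. If the baseline lifts into the peak, we will try a stiffer one.

Reference values will come from a model that passes both checks, even if a bump remains. Should the dogs change rank, we will report the original results beside the full refit.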